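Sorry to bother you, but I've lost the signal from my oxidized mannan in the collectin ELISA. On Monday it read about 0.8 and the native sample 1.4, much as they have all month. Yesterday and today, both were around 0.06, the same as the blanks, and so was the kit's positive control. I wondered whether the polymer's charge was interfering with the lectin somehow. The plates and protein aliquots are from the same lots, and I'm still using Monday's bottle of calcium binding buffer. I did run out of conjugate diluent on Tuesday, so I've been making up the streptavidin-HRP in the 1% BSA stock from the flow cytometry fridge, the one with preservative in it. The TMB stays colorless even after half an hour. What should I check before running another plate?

Check the BSA label for sodium azide, which is almost certainly the culprit. It's the usual preservative in flow cytometry buffers, it inhibits HRP, and the timing matches your switch. Polymer charge wouldn't explain losing the native sample and kit control too.

Discard the conjugate you diluted in that BSA and make it fresh from the concentrate, using kit diluent or azide-free 1% BSA in your calcium binding buffer. Keep calcium present through the washes and conjugate step, since collectin binding depends on it. Flow buffers often contain phosphate and sometimes EDTA, both of which can remove that calcium.

Before using another plate, dilute the conjugate to working strength in both the suspect BSA and azide-free buffer. Leave them for your usual incubation time, then add about 5 µL of each to 100 µL of TMB. Active HRP should turn it blue within a few minutes.

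- If only the clean dilution turns strongly blue, the BSA stock is responsible and changing diluent should fix it.
- If neither does, test the TMB with another working HRP conjugate. Color means your streptavidin-HRP has failed, while no color means you need fresh TMB.
- If both turn blue, the BSA could still be responsible, because this test dilutes the azide and wouldn't reveal EDTA stripping the lectin off. The strip test below will settle it.

Then run one strip with the kit control and blanks in duplicate, comparing the two diluents. If the control stays flat in both despite active HRP, make fresh calcium and wash buffers, and check that the biotinylated reagent went in at the right dilution.

Once the control is back, rerun the samples from both failed days, as those readings tell you nothing about the mannan. I'd expect roughly 0.8 and 1.4 again. It's also worth marking that BSA bottle "not for HRP" so it doesn't catch anyone else.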